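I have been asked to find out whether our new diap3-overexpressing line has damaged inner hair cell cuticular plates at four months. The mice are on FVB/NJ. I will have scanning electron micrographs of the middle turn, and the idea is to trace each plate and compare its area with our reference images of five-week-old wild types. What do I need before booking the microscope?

Above all, I need four-month-old wild types. In one FVB/NJ colony, wild-type inner hair cell plates are enlarged and knobbed by that age, and area on two-dimensional scanning images cannot separate this from diap3-related swelling. Our young reference could have me blaming the transgene for something the controls share.

I will collect at least three cochleas per age and genotype, matching colony, processing, position and viewing angle. Abnormal plates and fused bundles get separate tallies, each divided by cells examined.

Next I will apply my criteria blind to the older wild types and to five-week-olds prepared identically. Few flags in both groups means surface scoring can stand. Many flags in the young means reviewing my criteria and preparation, then repeating. Many flags only in the older group means I am picking up an age-related change, whose cause is unsettled.

In that last case, I will compare plate interiors by transmission electron microscopy, using radial sections from the 16-kHz region of both four-month groups. That is unproven at this age, but I will require something beyond enlargement before writing "damage."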